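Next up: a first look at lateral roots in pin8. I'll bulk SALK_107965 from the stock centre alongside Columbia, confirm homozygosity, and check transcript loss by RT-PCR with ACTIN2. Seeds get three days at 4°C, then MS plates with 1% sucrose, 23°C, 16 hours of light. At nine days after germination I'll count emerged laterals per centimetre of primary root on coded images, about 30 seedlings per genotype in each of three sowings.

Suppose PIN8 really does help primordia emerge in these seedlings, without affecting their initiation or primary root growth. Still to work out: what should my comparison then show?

A lateral root primordium begins in the pericycle and spends roughly two days dividing and pushing through the endodermis, cortex and epidermis, which loosen in response to auxin. Under the stated assumption, a mutant primordium starts on schedule but crosses these layers more slowly, or stalls. On counting day it is therefore more likely to be still inside the parent root.

One concern is that delayed primordia could catch up by day nine, especially with sucrose and long days encouraging growth. The oldest may well do so, but the root keeps extending and starting new ones, so there is always a young cohort in transit. As a rough illustration, if Columbia laterals have been emerging steadily for four or five days, a one-day delay removes about 20–25% of the count, and a half-day delay about 10%. Catching up would erase the difference only if the supply of new primordia had largely ceased, which is unlikely in seedlings this young. Since primary growth is unchanged, dividing by length preserves the deficit.

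A second concern is that the SALK line could carry another insertion or background change, which genotyping and RT-PCR would not exclude. To hide the expected result, however, it would have to increase branching about as much as losing PIN8 reduces it. The line is in the Columbia background, bulking the two together limits seed-history differences, and nothing given suggests such a modifier. A second allele or complementation would matter for later attribution, but its absence does not undermine this first look.

The comparison should show fewer emerged laterals per centimetre in pin8 than in Columbia, with similar primary root lengths and the same trend across sowings. The size of the gap depends on how much PIN8 contributes. If roots were also cleared, the missing laterals should appear as extra unemerged primordia, leaving total density about equal.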